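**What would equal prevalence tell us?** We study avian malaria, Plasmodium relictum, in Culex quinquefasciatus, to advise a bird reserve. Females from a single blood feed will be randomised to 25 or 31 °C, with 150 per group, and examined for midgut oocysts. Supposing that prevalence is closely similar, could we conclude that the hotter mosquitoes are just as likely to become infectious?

**Best answer.** Most people would worry about unequal parasite doses, but randomising from one feed deals with that.

My concern is that you observe one thing and draw conclusions about another, more demanding one. An easy criterion can be met while the hard one is missed. In protein freezing, a little additive can stop light scattering from rising after thawing, although almost none of the protein stays soluble.

Equal oocyst prevalence could be similarly reassuring, since the parasites have yet to emerge and enter the salivary glands. You might overstate infectiousness in the heat.

With P. falciparum in laboratory Anopheles gambiae, heat losses continue after establishment: conversion to gland infection drops from nearly complete to about 14% at 30 °C, falling steeply above 28 °C. For your species that is only grounds for suspicion. Conclude similar establishment for now. Then dissect 10–60 mosquitoes daily at each temperature until gland prevalence levels off, and divide that plateau by oocyst prevalence. Report this probability separately from how quickly the plateau arrives.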